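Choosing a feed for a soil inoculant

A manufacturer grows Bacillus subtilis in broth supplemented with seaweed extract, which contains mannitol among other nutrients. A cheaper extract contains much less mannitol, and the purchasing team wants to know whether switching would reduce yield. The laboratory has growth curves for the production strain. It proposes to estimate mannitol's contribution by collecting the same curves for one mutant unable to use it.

The purchasing advice will be sound only if the mutant has really stopped using mannitol. Deleting its phosphotransferase transporter may fail, because related transporters can share substrates and feed the remaining pathway. Mannitol would then appear worthless. Target the first dedicated enzyme with no likely substitute in the genome. Here the candidate is mannitol-1-phosphate dehydrogenase, encoded by mtlD.

Bypass is not established for every organism and sugar, so verify the block. Follow washed cells on mannitol alone for three days beside parent and no-carbon controls, and confirm normal glucose growth and rescue by complementation.

An enzyme deletion can also make mannitol look too valuable, since accumulated sugar phosphate may slow the mutant. Grow it in broth with and without pure mannitol at the concentration the extract supplies, and divide the first curve's area by the second's. Ratios reproducibly above one suggest continued use, while those below one reveal inhibition. In the latter case, seek a dose that helps the parent without hurting the mutant. Wherever inhibition remains, the gap between strains includes sensitivity and overstates the case for the expensive extract.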